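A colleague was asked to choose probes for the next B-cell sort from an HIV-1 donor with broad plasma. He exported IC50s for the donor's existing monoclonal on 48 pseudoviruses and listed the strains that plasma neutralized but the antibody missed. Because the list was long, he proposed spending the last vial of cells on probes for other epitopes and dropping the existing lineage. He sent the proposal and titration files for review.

Reopen the curves for the supposedly missed strains before committing that vial. Any that plateau below 50% lack an IC50 even when the antibody acts on them, so his list may point toward a second specificity that does not exist.

If several flatten near or below half inhibition, rescore the full panel at absolute IC20. Fit inhibition as T/[1 + (m/c)^h], with free plateau T, midpoint m, slope h and concentration c, and take IC20 = m × [20/(T − 20)]^(1/h). Require T above 20 and reproducible, dose-dependent crossing at tested doses. This is a provisional threshold, so verify that an irrelevant antibody stays negative and weak antibodies stay narrow, raising it above their noise if needed.

If calls overlap with plasma and IC20 has a strong negative Spearman correlation with ID50, with resistant strains tied as least potent, check that existing epitope mutants lose sensitivity to both. Agreement would favor sorting for stronger relatives of this lineage, though finding them is not guaranteed. Other epitopes deserve priority if substantial plasma breadth remains unexplained.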